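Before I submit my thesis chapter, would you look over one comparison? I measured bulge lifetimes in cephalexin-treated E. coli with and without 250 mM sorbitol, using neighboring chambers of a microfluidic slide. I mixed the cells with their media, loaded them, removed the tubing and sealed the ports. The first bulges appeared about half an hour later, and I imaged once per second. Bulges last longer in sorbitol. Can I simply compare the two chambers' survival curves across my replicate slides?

Yes, you can. Microfluidic lifetimes need extra care when medium is flowing past the cells, because flow can detach bulges, which then stop growing and persist. Comparing a perfused treatment with agarose pads can then mistake an effect of flow for protection. Your ports were sealed well before any bulge formed, so both groups bulged in still liquid in the same device. The chamber without sorbitol is the appropriate control, and you need no additional run.

Go ahead with the ordinary analysis. Start each clock at the same resolvable radius, such as 0.2 μm, and stop it at rupture, using the first bulge to burst if a cell has several. Count events shorter than one second separately, and censor bulges still intact when the movie ends. Plot the survival curves and use a distribution-free comparison, such as a log-rank test stratified by slide. Give bootstrap intervals, since lifetimes are usually strongly skewed. If the difference holds across slides, report it as the effect of sorbitol under your conditions.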